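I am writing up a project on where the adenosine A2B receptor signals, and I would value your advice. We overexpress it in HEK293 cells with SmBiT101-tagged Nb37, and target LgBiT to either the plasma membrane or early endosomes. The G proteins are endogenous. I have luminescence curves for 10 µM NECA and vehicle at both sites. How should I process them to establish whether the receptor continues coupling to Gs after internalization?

The pairing of A2B with Nb37 at endosomes is what stands out, because most of that response depends on Gq/11. Nb37 reports activity from both families, so your present curves would substantially overstate endosomal Gs. The proportion differs at the surface, which means each site needs its own measurement.

For each anchor, suspend the cells in assay buffer containing 5 µM coelenterazine-h and divide them in two. Suppress Gq/11 in one portion with 1 µM YM-254890, matching the other with 0.1% DMSO. Plate 100 µL per well and allow 30 minutes at 37°C. With the drug still in the wells, read every 30 seconds, covering five minutes before and 30 minutes after NECA or vehicle.

For each portion, calculate ΔLum = mean(L/L₀, NECA) − mean(L/L₀, vehicle), where L is a well's luminescence and L₀ is its baseline average. Base your Gs claim on the drug-treated ΔLum, and expect the endosomal signal to shrink by more than half. Describe the lost portion as Gq/11-dependent, since this experiment cannot show that Nb37 binds Gq/11 directly.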